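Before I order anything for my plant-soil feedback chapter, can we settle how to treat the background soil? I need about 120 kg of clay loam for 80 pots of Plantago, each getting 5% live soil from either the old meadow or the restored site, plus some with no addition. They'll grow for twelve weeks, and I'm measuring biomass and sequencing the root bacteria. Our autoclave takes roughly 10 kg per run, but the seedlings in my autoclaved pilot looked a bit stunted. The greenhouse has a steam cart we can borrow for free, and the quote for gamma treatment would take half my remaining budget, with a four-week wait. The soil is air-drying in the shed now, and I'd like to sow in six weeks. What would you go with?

I'd use the steam cart. It handles 120 kg easily, and with the same background in every pot, gamma isn't worth half your budget. Your pilot's stunting was probably from the manganese and ammonium that heating releases. Steam can do this too, so leave time for the soil to rest.

1. This week, sieve and mix the soil, then moisten it, since dry clods heat poorly. Mixing in a third sand by volume will help drainage.
2. Steam until the coldest spot has held about 80°C for an hour, and repeat a day or two later.
3. Rest it for three to four weeks in clean, loosely covered bins.
4. During the rest, grow Plantago for two weeks in steamed and untreated soil. If the steamed seedlings lag badly, leach the batch with clean water.
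5. Mix in the live soil at potting, giving the controls 5% extra steamed soil. Keep your inocula cool and moist beforehand, away from the drying shed.

Steaming leaves some survivors, so freeze samples of the background and both inocula at sowing to sequence alongside the roots. Separate saucers will limit contamination between pots.

Gamma would earn its price if your question required a nearly sterile background with less chemical change, though even high doses can leave survivors in dry soil. If the cart falls through, autoclaving with the same rest works, but two passes means about 24 runs.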